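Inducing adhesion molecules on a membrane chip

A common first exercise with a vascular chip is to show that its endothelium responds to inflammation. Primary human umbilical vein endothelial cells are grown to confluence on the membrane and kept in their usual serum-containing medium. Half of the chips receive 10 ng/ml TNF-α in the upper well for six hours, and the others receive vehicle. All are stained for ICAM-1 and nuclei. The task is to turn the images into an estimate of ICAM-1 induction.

Before interpreting such images, consider whether the dose suits the cells. Stem-cell-derived brain endothelium of the EECM-BMEC-like type, kept serum-free on chips, can lose cells overnight with only 50 to 100 pg/ml each of TNF-α, IL-1β and IFN-γ together. Those cultures need a titration from about 1 pg/ml, or the images may record injury instead of activation.

This exercise uses umbilical vein cells in serum with a single cytokine. For them, 10 ng/ml TNF-α is a well-established activating dose, and the ordinary analysis applies.

1. Image several predetermined fields per chip with identical settings, avoiding saturated pixels.
2. Subtract the background measured in a control without primary antibody.
3. Average the fields to obtain one value for each chip.
4. Divide each value by the mean of the same day's vehicle chips.
5. Repeat with independent cultures, and report the fold change with its spread.

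Look over the nuclear channel as you would for any stain. An increase in ICAM-1 can be read as activation, and there is no reason to repeat the exercise at picogram doses.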